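Yeast spot assays are meant to reveal whether an enzyme inhibits growth through catalysis, by comparing it with an active-site mutant. Under strong induction both may stop growth, probably because abundant mutant protein makes up for feeble activity. In general, a small disabling change cannot be assumed to equal absence, especially at high doses.

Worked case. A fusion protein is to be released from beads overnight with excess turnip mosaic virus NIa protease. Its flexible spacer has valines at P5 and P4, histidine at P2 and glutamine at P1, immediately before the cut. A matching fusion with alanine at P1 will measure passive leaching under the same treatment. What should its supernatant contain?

Here too a point mutant stands for zero, and generous enzyme and time could magnify any remainder as induction does in yeast. Cleaved product would be scored as leaching, making the beads seem worse than they are.

Suspect some product in this supernatant. In leaves, a P1 alanine site with valine at P5 can still be cut, probably one residue upstream, where that valine occupies P4 and the alanine provides a favourable P1′ just beyond the cut. The evidence is narrow, and behaviour on beads needs testing.

Examine the mutant in neighbouring registers and, since the upstream one fits, substitute alanine at both P2 and P1. Rescan, then incubate both mutants with and without the highest planned protease dose. Run beads and supernatant on a gel, and choose a control that gives no cleavage fragments.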